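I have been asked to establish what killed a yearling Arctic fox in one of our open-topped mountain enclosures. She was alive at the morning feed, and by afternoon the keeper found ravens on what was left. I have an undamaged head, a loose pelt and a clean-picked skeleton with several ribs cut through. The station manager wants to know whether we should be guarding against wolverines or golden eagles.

I must open her mouth before disturbing the head. If she bit an eagle, its feathers may remain even though the fatal wounds have been eaten. I will photograph any, store them dry and have them identified. Eagle feathers there, with nothing implicating another killer, make eagle predation probable, although that rule rests on few cases. Finding none settles nothing.

Then I will search under the skin of her nape and shoulders for talon punctures that bled. Her unbroken skull does not clear an eagle, and a feeding eagle could have cut those ribs.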